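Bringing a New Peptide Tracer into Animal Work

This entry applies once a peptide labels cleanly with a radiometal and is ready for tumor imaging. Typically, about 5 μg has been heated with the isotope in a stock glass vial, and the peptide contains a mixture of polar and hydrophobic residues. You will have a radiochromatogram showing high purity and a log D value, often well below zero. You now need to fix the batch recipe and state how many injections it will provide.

1. **Plan on getting less than 20% out of untreated glass until you have measured it.** Hydrophobic regions can hold most of the tracer on the wall, even when log D is strongly negative. A clean chromatogram says nothing about that fraction, and generic binding capacities may predict half the real loss or less.

2. **Begin development in silanized vials.** Treating the surface and adding modest carrier peptide are the main ways to get more product into the syringe.

3. **Compare 5, 15 and 30 μg, and include an untreated vial.** Keep volume and heating as they will be in production, because both can affect adsorption.

4. **Measure the liquid you remove and the vial you leave.** Recovery equals decay-corrected removed activity divided by initial activity. The vial reading shows where any missing tracer went. Where untreated glass already gives high recovery, no change of vial is needed.

5. **Set mass and activity together.** Use nmol = 1000 × μg / molecular weight and GBq/μmol = MBq / nmol. A starting recipe for a 2 kDa peptide is 15 μg with 740–1110 MBq, or about 100–150 GBq/μmol. For small jobs, dispense a portion of this batch, since cutting the peptide encourages wall losses.

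6. **Check biodistribution across molar activities before purifying away carrier.** Log the peptide mass given to every animal. Tumor uptake may peak in the middle and fall by about half at either end. A little carrier probably blocks sites outside the tumor, whereas a lot blocks the tumor itself.

7. **Confirm the recipe at full scale.** Choose a mass with consistent recovery and good uptake. Multiply initial activity by recovery, radiochemical purity and decay factor, then divide by the activity per injection to count doses.

The loss and uptake figures are rough guides from narrow evidence. How much silanization and carrier each contribute is unknown, so repeat these measurements for each new tracer.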